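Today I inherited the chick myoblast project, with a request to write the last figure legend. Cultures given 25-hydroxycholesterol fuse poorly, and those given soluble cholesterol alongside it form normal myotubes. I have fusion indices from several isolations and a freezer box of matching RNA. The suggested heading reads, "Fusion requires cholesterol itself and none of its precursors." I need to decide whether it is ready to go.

Approving that heading could dismiss precursors that actually came back during rescue. Added cholesterol can lift the oxysterol's repression of SREBP-2 targets, though I don't know whether myoblasts respond that way.

I'll measure LDLR, HMGCS1, FDFT1 and DHCR7 after vehicle, each sterol and the pair, dividing 2^(reference Ct − target Ct) by each isolation's vehicle value. Low expression in the rescued myotubes would favour a bypass. Restored expression would leave me unable to separate cholesterol delivery, restarted synthesis and oxysterol neutralisation, so I'd write only that cholesterol counteracted the inhibitor.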